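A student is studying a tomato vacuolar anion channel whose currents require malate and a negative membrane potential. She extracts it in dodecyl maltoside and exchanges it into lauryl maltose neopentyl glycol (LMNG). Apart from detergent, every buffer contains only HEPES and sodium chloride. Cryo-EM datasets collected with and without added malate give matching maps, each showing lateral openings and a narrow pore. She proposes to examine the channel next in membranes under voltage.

Question 1. A cryo-EM map shows a protein together with whatever binds it during preparation, so a competitor shared by two samples can make their maps match. When is that a concern for a malate-responsive channel?

Answer. It is a concern when the preparation contains cholesteryl hemisuccinate (CHS) and the ligand site is accessible from the membrane. The sterol can sit in a lateral opening while the succinate binds the arginines that normally hold malate, apparently favoring lipid-plugged states. CHS concentrates in micelles, so even abundant malate may fail to displace it. This account rests on one channel. It is checked by repurifying without CHS and classifying the pore contents with and without ligand.

Question 2. Could that explain her matching maps?

Answer. No. Her channel has lateral openings, but her buffers held only maltoside detergent, HEPES and salt. The protein never met CHS, so there is nothing to omit and no reason to repeat the purification. She can report that no malate-dependent change was detected in detergent at zero voltage. Since the currents require a negative potential, missing voltage is a sensible next hypothesis.

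Question 3. How should she proceed?

Answer. She should follow her plan. First, she finishes routine processing, classifying both datasets equally thoroughly without symmetry so that minority states are not averaged away. Second, she measures the pore radius, remembering that bare chloride needs about 1.8 Å. Third, she reconstitutes the channel into liposomes and confirms that it is active. Fourth, she images it with and without malate, both with and without a verified potential, to separate the effects of bilayer, ligand and voltage. Finally, she tests any new contacts by mutagenesis and patch clamp, and simulates permeation under voltage, because width alone does not establish conduction.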